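A microbiologist tracing Listeria would naturally assume that an isolate lacking a lineage's PCR marker belongs elsewhere. Yet nearly identical members of one clone can lack that gene, probably because mobile elements delete it, so discarding negatives loses true matches. Any test keyed to one local feature can reject authentic targets without it.

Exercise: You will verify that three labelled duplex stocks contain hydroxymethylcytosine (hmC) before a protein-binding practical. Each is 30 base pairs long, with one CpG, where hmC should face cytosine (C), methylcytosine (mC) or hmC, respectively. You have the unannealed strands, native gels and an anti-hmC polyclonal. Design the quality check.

Solution: One test must vouch for three variants, so a negative could mean either a faulty stock or an unrecognised variant. The stocks correspond to the isolates, and antibody binding to the PCR result.

Which variant is at risk has to be learned experimentally. Limited evidence from one polyclonal shows binding to hmC/mC and hmC/hmC, but hardly any to hmC/C, even with abundant antibody. Nobody knows why. Because mC/mC is also barely bound, that control would look reassuring while you threw away good hmC/C stock.

Unlike a deleted gene, this obstacle can be removed. Test the labelled hmC strands unannealed, beside known hmC-containing and unmodified single strands. Start with 0.75 nM probe, antibody at 1:100 and 1:200, and a few micromolar nonspecific competitor. Incubate overnight at 4°C and run the gel cold. Judge hmC content from these lanes, and reject no stock merely because its duplex fails to shift.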